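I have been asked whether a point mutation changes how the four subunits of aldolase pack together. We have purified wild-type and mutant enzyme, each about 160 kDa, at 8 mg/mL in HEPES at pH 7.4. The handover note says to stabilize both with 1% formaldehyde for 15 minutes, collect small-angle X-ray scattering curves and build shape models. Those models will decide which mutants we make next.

My models will inherit whatever the fixative does. At 1%, formaldehyde can aggregate purified protein within 10 minutes, so I could mistake a clumped sample for an expanded tetramer and choose the wrong mutants.

I will use BS³ instead, freshly dissolved in our HEPES buffer. At 1-10 mM it generally leaves scattering unchanged for up to an hour. Molar excess is reagent concentration in mM times mass in kDa, divided by mg/mL, so 1 mM gives me 1 × 160 / 8 = 20-fold.

I will stop aliquots at 10, 30 and 60 minutes with 50 mM Tris, pH 8, and take the earliest that shows enough linkage on a denaturing gel. These conditions rest on only a few proteins, so each variant needs its own untreated control. After subtracting matched backgrounds, I will overlay the curves and reject any treatment that raises intensity at scattering vectors below about 0.5 nm⁻¹.

Only curves that pass will go into modeling. Passing vouches for overall shape alone, so any activity assays will use untreated enzyme.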